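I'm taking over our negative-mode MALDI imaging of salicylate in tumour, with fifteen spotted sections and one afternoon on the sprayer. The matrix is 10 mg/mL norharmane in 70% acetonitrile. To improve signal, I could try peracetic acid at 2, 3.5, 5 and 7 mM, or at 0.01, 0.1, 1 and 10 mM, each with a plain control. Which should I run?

The second series buys range by leaving gaps. That is risky whenever an additive can disrupt the thing it helps to form, because the response may turn over quickly. In microgel making, initiator powder sets the droplets, yet too much scatters their sizes, probably through the surfactant it carries.

My vulnerable product is the crystal coat. For this spray, the gain is known to sit near 5 mM. I'd get little at 1 mM and a net loss at 10 mM, probably partly from coarser crystals, so the broad series would tell me to abandon the additive.

I'll run 2, 3.5, 5 and 7 mM and the control on three sections each, checking crystals on the tissue by polarized light. I'll keep a dose with fine, uniform coverage and a gain beyond scatter, the lower if two tie.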